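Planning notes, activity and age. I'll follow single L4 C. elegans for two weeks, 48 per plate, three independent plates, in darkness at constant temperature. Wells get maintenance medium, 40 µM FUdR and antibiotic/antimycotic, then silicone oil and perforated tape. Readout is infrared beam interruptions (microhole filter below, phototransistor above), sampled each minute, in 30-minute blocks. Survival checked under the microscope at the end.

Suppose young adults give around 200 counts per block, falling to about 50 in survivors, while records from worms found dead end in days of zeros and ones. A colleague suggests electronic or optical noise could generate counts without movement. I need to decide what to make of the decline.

A worm placed in its well recovers from transfer, moults to adulthood and swims in darkness, registering counts whenever it crosses the beam. After death, its body remains in the same medium, under the same oil and detector. Those wells therefore provide a realistic test of electronic and optical noise late in the run. They give zero or one count per block, whereas noise would need to supply tens of counts to explain the survivors' signal, or change by about 150 to explain the decline. A background of one is only 2% of the late reading.

The other question is whether the animal is simply ageing or is being progressively deprived. Silicone oil limits evaporation while passing oxygen readily, and the tape is perforated, so one worm is unlikely to dry out or suffocate. Taking maintenance medium to mean the usual nutritive axenic formulation, a single animal should neither exhaust its food nor appreciably foul the well. FUdR prevents offspring from competing or adding counts, and the antimicrobials restrain overgrowth. Adjustment to liquid and the final moult affect the earliest records, so the baseline should come from settled young adults. The diet and FUdR can influence the pace of ageing, but the worm measured at two weeks should still be an adequately maintained, older adult. Restricting the comparison to confirmed survivors also prevents deaths from pulling down the average.

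The decline should be read as a real, roughly 75% reduction in recorded locomotor activity with age under these culture conditions. Compare each survivor with its own young-adult baseline, and show the terminal records of dead worms as the noise floor in answer to the colleague. The result is best expressed as beam interruptions, since a fourfold fall in crossings need not mean an exactly fourfold fall in speed.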